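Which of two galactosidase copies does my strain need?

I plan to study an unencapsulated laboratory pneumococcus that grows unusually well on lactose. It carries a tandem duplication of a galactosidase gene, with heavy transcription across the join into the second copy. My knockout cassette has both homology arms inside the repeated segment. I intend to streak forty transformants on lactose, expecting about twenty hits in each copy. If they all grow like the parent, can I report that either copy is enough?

Not from growth alone, because you could have forty of the same knockout. In a pneumococcal duplication with a strongly transcribed junction, a cassette matching both copies can turn up in the first copy in every transformant. This happens at patA, where the phenotype survives because new sequence upstream of the second copy drives higher expression. Nobody knows why recovery is so uneven. Your locus may behave differently, and two or three PCRs per clone will tell you.

1. Make six serial 1:10 dilutions of donor DNA, transform 10 μl of each, and pick from the lowest concentration that gives colonies. This is intended to favor single insertions. Gather about a dozen colonies from several independent transformations.

2. Locate every insertion with copy-specific PCRs, and run a junction PCR to confirm that the duplication remains. Include the parent as a control. Discard clones that lack the junction or have both copies disrupted. This step matters most.

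3. If a knockout you need is absent, try a cassette with one arm in sequence unique to that copy's position. That is an unproven fix, and it cannot help if the insertion itself is toxic.

4. For indirect evidence on the second copy, build GFP plasmids with no promoter, the native promoter, and the junction plus that promoter. Grow triplicates to an OD660 of 0.5, resuspend the cells from 1 ml of each in 200 μl of PBS, and read fluorescence. Watch growth, which the junction construct can slow. A brighter junction reporter implicates the second copy without proving it necessary.

If mapping finds both knockouts with the duplication intact, compare independent clones of each on lactose. If it finds only first-copy knockouts and they grow normally, report that the first copy is dispensable and the second is untested.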